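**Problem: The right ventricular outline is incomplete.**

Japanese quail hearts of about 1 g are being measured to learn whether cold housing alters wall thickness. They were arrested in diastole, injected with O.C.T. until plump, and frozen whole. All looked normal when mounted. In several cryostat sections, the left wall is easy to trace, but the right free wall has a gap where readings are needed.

The usual first response is to change the blade or cutting temperature. Before doing so, inspect the block itself. If medium runs through the gap and out of the heart, the wall opened before the knife reached it.

**Likely cause:** The ventricles were too full to freeze safely. Water-based medium is thought to expand against a wall that has become too stiff to stretch. Cutting back to one stroke volume can still cause rupture, and end-diastolic volume overshoots the working amount about threefold.

**Remedy:** Exclude the torn hearts. For each new one, enter its mass M in grams into 0.175 × M^1.05 to estimate stroke volume in millilitres, and halve the answer. A 1 g heart needs about 0.09 mL in each ventricle. Remove anything beyond this before freezing, as the cavities need only be clearly visible.

**Check:** This guideline is lightly tested, so confirm it on spare quail hearts with your own freezing setup. Decrease the fraction if gaps persist, and look for leaks if chambers flatten. Compare only hearts prepared at the same fraction, because filling itself changes thickness.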